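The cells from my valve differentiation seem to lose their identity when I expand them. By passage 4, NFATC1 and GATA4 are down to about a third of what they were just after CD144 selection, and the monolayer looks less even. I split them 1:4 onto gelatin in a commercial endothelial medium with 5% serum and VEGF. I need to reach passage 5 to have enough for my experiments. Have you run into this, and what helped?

I have no bench experience of my own, but drift is a familiar problem in iPSC endothelium. My best bet is early endothelial-to-mesenchymal transition, together with loss of the signals that specified the cells.

1. Serum and sparse replating encourage mesenchymal transition. Add 5 to 10 µM SB431542, reduce serum to 2% if tolerated, and split 1:2 or 1:3 onto fibronectin coated at about 10 µg/mL. Passage at 80 to 90% confluence. Wash out the inhibitor two to three days before experiments involving TGF beta or mesenchymal transition.

2. Standard endothelial medium may favour a generic vascular identity. Restore the factors from your final specification step. For a BMP10-based protocol, about 10 ng/mL each of BMP10 and FGF2 is a reasonable starting point. Test lower VEGF afterwards if needed.

3. A few CD144-negative cells may be overgrowing the culture. Repeat the selection at passage 1 or 2 if purity is falling. CD144 also retains vascular cells, marked by CLDN5. If these are taking over, try an early CD144+ LEPR+ CLDN5− sort to enrich for endocardium, including valve cells. This gate isn't widely validated, so pilot it with antibodies against extracellular epitopes and check the fractions by qPCR.

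To tell these apart, stain early and late passages for VE-cadherin, SM22, NFATC1 and CLDN5. Broken junctions with SM22 in the same cells suggest transition. Intact junctions with fading NFATC1 suggest vascular drift, or vascular overgrowth if an early CLDN5+ subset expands. Separate VE-cadherin-negative patches suggest non-endothelial overgrowth or completed transition. Also repeat the qPCR on CD144 re-sorted passage 4 cells, since restored expression would mean the remaining endothelium is sound.

For the next attempt, restart from freshly selected cells, as prevention is easier than reversal. Compare your current conditions with denser plating on fibronectin, either alone, with SB431542, with specification factors, or with both. Check markers at each passage, compare at similar population doublings, and confirm that the best condition still passes your functional assay.

If nothing holds to passage 5, scale up the differentiation and bank cells at passage 1. At 1:4 splits, four times the starting material saves one passage and sixteen times saves two, so miniaturising the assays will help too.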